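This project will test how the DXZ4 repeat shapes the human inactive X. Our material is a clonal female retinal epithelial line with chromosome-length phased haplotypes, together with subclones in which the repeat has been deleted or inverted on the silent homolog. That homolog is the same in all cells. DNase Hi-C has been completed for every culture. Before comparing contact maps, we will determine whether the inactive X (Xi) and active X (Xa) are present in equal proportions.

The primary estimate will use interchromosomal (trans) read pairs and no others. Ordinary coverage includes intrachromosomal (cis) pairs, which can overstate Xi abundance enough to resemble a gain in a minority of cells. We will not rely on the unedited line for calibration, because structural edits can increase the overstatement and leave a residue that looks specific to the subclones.

Every library will pass through the following steps.

1. We will select nonduplicate trans pairs in which both ends have mapping quality of at least 30, and reject Xi–Xa pairs.
2. An end will be counted only if its own sequence identifies a haplotype, since its partner lies on an unrelated chromosome.
3. For each autosome, we will label the haplotypes H1 and H2, keeping the labels fixed across libraries. Chromosomes with plainly unusual H1/H2 ratios will leave the baseline, including in the unedited line.
4. We will report (Xi ends/Xa ends) / (ΣH1/ΣH2), summed across the baseline autosomes. Where parental origin is known, H1 will denote the parent that supplied the Xi. Otherwise the labels are arbitrary, and the denominator cannot be assumed to correct parent-specific mapping bias.
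5. A culture will be flagged when its distance from 1 exceeds the variation among autosomes scaled by the same denominator. Reference values are about 0 for Xi loss, 0.5 for Xa duplication and 2 for Xi duplication. Mosaic cultures should be intermediate.
6. We will rerun the calculation on all pairs, on cis pairs, and on cis pairs at least 20 kb apart. A surplus seen there but missing in trans will be provisionally attributed to contact bias.

The rationale rests on limited evidence from mouse fibroblasts, and the mechanism is unknown. Trans recovery could also vary with chromosome position or compaction, and its ability to reveal rare abnormal cells has not been assessed. We will therefore verify the ratios in genomic DNA. X-paint FISH will distinguish 1:1 from 2:2, and XIST RNA FISH will confirm that inactivation persists.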